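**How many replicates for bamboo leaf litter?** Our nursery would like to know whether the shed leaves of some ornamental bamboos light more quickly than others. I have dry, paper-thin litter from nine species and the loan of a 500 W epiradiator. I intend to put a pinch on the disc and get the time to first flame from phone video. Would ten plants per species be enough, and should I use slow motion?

**Best answer:** First make sure there will be a delay to record. Leaves that thin can burst into flame while you are still putting them on the disc. You would mostly be timing your hand, and neither slow motion nor more plants is likely to fix that.

Rest the litter on 2-mm wire mesh fixed roughly 1 cm above the heater. Check for 370–400 °C at the unloaded mesh with a thermocouple, and keep a steady upward airflow of 0.1 m/s. Replace your pinch with a weighed 0.2 g, snipped into 2-cm pieces. Fine grass treated this way takes around 1–4 s, for which 25 frames per second is adequate.

The evidence for this recipe is narrow, so rehearse with your thinnest, driest litter and your thickest, dampest litter. The former should sit unlit for many frames after you let go, and the latter should still flame. Widen or narrow the gap accordingly, then leave it alone.

Use the plant-to-plant variance from a pilot at that height to decide whether ten is enough.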